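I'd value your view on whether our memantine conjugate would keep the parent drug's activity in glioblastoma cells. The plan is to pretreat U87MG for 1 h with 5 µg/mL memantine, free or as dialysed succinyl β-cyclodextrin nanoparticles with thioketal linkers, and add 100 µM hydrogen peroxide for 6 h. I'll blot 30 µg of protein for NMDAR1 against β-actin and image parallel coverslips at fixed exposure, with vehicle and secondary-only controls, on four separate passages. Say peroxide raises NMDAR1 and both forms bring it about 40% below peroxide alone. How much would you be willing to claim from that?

My first thought is whether lower NMDAR1 could simply mean dying cells. The dose is about 28 µM memantine, well below the hundreds of micromolar usually needed to kill glioma cells, and exposure lasts only seven hours. Cyclodextrin at tens of micromolar is also far below the millimolar levels used to strip cholesterol. Loading equal protein corrects for lost cells, and injury sufficient to explain a 40% fall should be obvious on the coverslips. I think toxicity is unlikely.

Next I wonder whether the thioketal could mimic the drug by consuming peroxide. At roughly one linker per memantine, there would be about 28 µM against 100 µM peroxide, which is not trivial on paper. However, thioketals react slowly with dilute peroxide, while the cells clear it comparatively quickly, so I expect little interception unless the linker is in large excess. That slowness also means I cannot assume that much memantine has been released.

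Finally, 28 µM is well above the roughly micromolar concentration needed for channel block. If this response is near its plateau, a conjugate delivering only part of its load could match the free drug. That limits any claim about potency, although the effect itself would stand.

I would be willing to say that, at this dose in U87MG, the conjugate reproduces free memantine's suppression of peroxide-induced NMDAR1 protein, by about 40%, consistent with retained activity. Equal potency would need a dose series, and attributing the effect to released drug would need drug-free particles and a release measurement. Receptor blockade and antitumour activity would remain untested.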